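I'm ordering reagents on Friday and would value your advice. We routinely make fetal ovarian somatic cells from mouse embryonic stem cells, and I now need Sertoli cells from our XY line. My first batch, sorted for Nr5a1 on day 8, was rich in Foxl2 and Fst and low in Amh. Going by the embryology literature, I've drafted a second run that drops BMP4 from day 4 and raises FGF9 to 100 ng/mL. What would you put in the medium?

Order the WNT inhibitor IWR1. Your day 4 medium should contain 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9, ideally in 10% KnockOut Serum Replacement, with the earlier inducers unchanged. Your draft follows the embryo, but in this culture high FGF9 does not replace WNT inhibition. BMP4 belongs to the gonadal induction medium and permits functional Sertoli-like cells, whereas removing it is untested. Don't borrow 2 μM IWR1 from other recipes, because the minimum effective dose is unknown. Sort around day 8, looking for Amh to rise and Foxl2 to fall.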